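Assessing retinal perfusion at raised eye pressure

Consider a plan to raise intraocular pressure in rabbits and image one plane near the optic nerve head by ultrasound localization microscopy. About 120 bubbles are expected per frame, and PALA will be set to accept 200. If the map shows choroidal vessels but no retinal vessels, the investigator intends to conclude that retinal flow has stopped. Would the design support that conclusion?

Most people would first check that 200 comfortably exceeds 120, then trust the blank layer. Yet this cap can erase perfused rabbit retinal vessels despite such a margin, so the conclusion is unsupported. Reprocess the identical recording, removing only the cap. Coherent retinal vessels standing out from the vitreous background show that processing hid them. Continued absence directs attention to filters, plane, sensitivity and actual perfusion. Uncapped PALA is too noisy for quantification here. To measure the pressure response, adopt an entire pipeline that resolves the retina with low background, and run it unaltered first.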